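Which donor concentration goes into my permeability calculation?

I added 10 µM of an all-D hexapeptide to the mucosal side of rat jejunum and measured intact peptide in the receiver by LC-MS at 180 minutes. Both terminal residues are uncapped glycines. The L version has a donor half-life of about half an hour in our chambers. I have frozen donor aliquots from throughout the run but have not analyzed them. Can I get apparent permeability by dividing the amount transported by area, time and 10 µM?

Use the time-averaged concentration of intact donor peptide, which could be less than half your dose. Glycine lacks chirality, so uncapped glycine ends remain vulnerable to brush-border enzymes even in an otherwise D chain. Dividing by 10 µM would then understate permeability.

For a first estimate, set the half-life to double the L value, giving 60 minutes. The fraction left is f = 2^(−180/60) = 0.125. With first-order loss, the mean concentration is C₀(1 − f)/(−ln f), about 4.2 µM. Then use Papp = Q/(area × time × mean concentration), where Q is the intact amount transported. Your result rises about 2.4-fold, or roughly 1.6- to 4-fold for half-lives between 120 and 30 minutes. This corrects only for donor loss.

That twofold rule is tentative and has not held in every lab, so thaw your aliquots before reporting anything. Integrate the measured parent curve and divide by 180 minutes to obtain the real mean. To confirm cleavage, search for products missing either glycine or both, as the leading fragment may differ from the L version's.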